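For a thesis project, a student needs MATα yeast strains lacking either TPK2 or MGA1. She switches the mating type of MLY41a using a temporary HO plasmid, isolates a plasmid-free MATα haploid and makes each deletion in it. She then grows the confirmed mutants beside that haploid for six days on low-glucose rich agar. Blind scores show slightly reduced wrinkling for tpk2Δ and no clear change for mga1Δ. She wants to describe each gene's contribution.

Question 1. When can comparing these deletions with their parent exaggerate their individual effects?

Answer. It can do so when the parent has defective RIM15. MLY40α carries the nonsense mutation 1216G>T, which hardly alters its appearance but sharply increases the structure lost on deleting either gene. Knockouts from that stock are really double mutants.

Question 2. Does that concern apply to her MATα strains?

Answer. It does not, because they descend from MLY41a, which has intact RIM15. Switching changes the mating-type locus and does not bring in MLY40α's allele. MATα colonies in this lineage do tend to be a little simpler, but her control is the switched haploid, so mating type is already matched.

Question 3. How should she analyze and report the scores?

Answer. She should compare each mutant directly with that parent and show the spread among replicate colonies. She can conclude that, under her conditions, TPK2 loss has a mild effect and MGA1 loss has none detectable by this scoring. No allele repair or tetrad analysis is called for.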